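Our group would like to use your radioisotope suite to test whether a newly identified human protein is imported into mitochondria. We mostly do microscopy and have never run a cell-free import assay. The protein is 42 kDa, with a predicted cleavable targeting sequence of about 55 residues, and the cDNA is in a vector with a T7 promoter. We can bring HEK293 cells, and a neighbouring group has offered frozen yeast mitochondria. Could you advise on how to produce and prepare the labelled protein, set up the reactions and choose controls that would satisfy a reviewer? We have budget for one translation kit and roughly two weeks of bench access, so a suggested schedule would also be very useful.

I'd make 35S-methionine-labelled protein with a coupled T7 reticulocyte kit, establish the assay in the yeast mitochondria, then confirm it with freshly isolated HEK293 mitochondria. Arrange radiation training and isotope delivery beforehand, obtain Su9-DHFR as a positive control, and check that your construct has no N-terminal tag and retains methionines after cleavage.

Translate 1 µg of plasmid per 50 µl for 90 minutes at 30°C, add cold methionine, and snap-freeze single-use aliquots. Use 5 µl of untreated lysate, added last, with 50 µg of mitochondria per 100 µl of isotonic import buffer containing 2 mM ATP. Add 2 mM NADH for yeast at 25°C, or 10 mM succinate for human mitochondria at 37°C. Sample at 5, 15 and 45 minutes, and treat half with 25 µg/ml proteinase K for 15 minutes on ice, followed by PMSF.

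Reviewers will expect a protected band of about 36 kDa that increases with time, is absent with 1 µM valinomycin, and is digested after Triton lysis. Include 10% input and, ideally, a presequence deletion cloned in advance.

Spend days 1 and 2 on translation, days 3 to 5 on yeast imports, and week two on three HEK293 preps, allowing overnight exposures. If import is weak, try precursor precipitated with ammonium sulfate, denatured in 8 M urea and diluted at least 20-fold. Run untreated lysate alongside, since this treatment can lower import into yeast mitochondria when the presequence is strong, probably by removing targeting factors, and length alone won't tell you whether yours is. Test human mitochondria even if yeast fails, since some human precursors import poorly there.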